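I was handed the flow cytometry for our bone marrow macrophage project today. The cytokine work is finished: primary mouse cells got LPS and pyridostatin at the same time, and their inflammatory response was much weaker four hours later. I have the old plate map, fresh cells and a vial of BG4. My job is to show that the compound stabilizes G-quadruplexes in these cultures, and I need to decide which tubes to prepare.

I can't simply reuse that map. Simultaneous LPS can abolish pyridostatin's BG4 increase while cytokines still fall, and flow is vulnerable just as imaging is. Overlapping histograms would leave me unable to judge the compound.

My deciding tubes will hold unstimulated cells given either vehicle or pyridostatin, at the project's dose for four hours. I'll divide treated by vehicle mean fluorescence in three independent preparations and look for ratios consistently above one. Since the interference is only established in an immortalized line, I'll check it here with extra LPS and combination tubes.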